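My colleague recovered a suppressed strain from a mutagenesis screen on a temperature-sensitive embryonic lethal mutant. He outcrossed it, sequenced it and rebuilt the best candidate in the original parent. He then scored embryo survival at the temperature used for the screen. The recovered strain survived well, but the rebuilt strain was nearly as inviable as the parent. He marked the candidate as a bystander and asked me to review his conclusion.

The conclusion is premature. His assay asked whether the candidate can rescue alone under conditions that the recovered strain passed with its entire genome. Even an outcrossed strain can retain helper variants, especially when survival is selected at each round. Without them, a real suppressor may restore some function and still leave nearly every embryo dead.

The most valuable addition is a slightly milder test. He should lower the parent's temperature half a degree at a time until survivors emerge. He should then specify that temperature, the screening temperature and the intervening steps as his conditions, and report each. At all of them, the parent, recovered strain and independent rebuilt lines need matching shifts, with temperature read at the plates. The comparison is each mother's proportion of hatched embryos, between strains at the same temperature.

An advantage appearing only under milder conditions would make the candidate a partial suppressor. He should also restore the original base in the recovered strain. I would accept the bystander label only if that changes nothing and the rebuilt lines show no benefit even where the parent barely survives.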